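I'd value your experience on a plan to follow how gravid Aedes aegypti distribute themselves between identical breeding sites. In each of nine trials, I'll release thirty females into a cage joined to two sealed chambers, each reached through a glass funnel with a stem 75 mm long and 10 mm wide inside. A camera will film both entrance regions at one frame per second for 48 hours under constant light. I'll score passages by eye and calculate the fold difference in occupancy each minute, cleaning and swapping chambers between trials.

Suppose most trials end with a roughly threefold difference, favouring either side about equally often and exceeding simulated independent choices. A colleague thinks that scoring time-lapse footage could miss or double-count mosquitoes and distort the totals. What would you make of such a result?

One frame per second is what catches my eye, because a mosquito in free flight could cross the view between frames. But these have to negotiate a stem 75 mm long and only 10 mm wide, which means walking or making short, halting flights. That should usually take several seconds, giving us several frames and a clear direction of travel. With thirty females over 48 hours, overlapping passages should be uncommon too.

How wrong would we need to be? If nearly all enter, threefold is about 22 against 8. Getting there from 15 each takes around fourteen missed or extra counts, all pushing the same way, and that would have to happen in most trials. An occasional slip won't do it. Nor does a poor view of one entrance fit, since the favoured side changes.

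So I'd let my counting worry go. I'd read this as real aggregation, with females' choices depending on one another and either site able to become the favourite.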